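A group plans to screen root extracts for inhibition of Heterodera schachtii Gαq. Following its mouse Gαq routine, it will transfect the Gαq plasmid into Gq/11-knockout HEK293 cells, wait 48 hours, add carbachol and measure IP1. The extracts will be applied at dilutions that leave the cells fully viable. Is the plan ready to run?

Cell killing could mimic inhibition, but the chosen dilutions exclude it. The weakness is a routine inherited from a different target. Settings adequate for a vigorous signal can leave a faint one indistinguishable from nothing. Thus a stain validated on tumour cells rich in cytokeratin misses most cells containing little of it.

Here the worm protein may give no response to inhibit, wasting the whole screen. It can need both the chaperone RIC-8A and additional M3 receptor, with neither helping alone, perhaps because folding and coupling are both limiting.

The plan therefore needs a pilot, especially as laboratories disagree about this requirement. Begin with 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 per 10 cm dish, alongside dishes omitting either helper or both. Titrate carbachol up to 100 µM, and screen only under conditions that beat their Gαq-free control in three independent transfections.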